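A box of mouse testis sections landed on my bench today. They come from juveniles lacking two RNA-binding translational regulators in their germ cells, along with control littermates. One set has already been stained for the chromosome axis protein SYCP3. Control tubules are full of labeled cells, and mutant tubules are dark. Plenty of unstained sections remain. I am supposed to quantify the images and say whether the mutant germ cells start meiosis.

A quick report of "no meiotic entry" would treat the absence of one protein as the absence of a whole transition. These regulators might be needed to make SYCP3 even in cells that have entered. The precedent I have in mind is the C. elegans gld-1 gls-1 mutant, where the axis protein HIM-3 is undetectable although phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei show entry. That is one allele combination in another animal, so here it is only a possibility to test.

First I will confirm that germ cells are present and stainable, using a germ cell antigen such as TRA98. Then I will examine nuclei for leptotene or zygotene morphology and stain neighboring sections for DMC1 foci and γH2AX. I cannot rely on γH2AX alone, because DNA damage also produces it. Littermates will verify the antibodies, though not marker expression in the mutant.

If the independent readouts agree on entry, I will report entry without detectable SYCP3, with no claim about normal axes or completion. If the germ cells look premeiotic and lack every meiotic marker, a block is supported.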